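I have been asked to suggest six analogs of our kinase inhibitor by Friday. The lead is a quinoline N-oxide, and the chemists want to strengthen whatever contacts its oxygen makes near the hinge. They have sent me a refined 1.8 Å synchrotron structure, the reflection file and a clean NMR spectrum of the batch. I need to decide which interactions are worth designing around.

Every suggestion will depend on where that oxygen sits, and the coordinates may simply repeat the chemists' drawing. The oxygen can move from nitrogen to carbon, apparently during collection, with the 2-quinolone the likeliest product. Clean NMR cannot exclude that. There is too little evidence to say how often it happens, so I should look for myself.

I will remove the ligand and nearby waters, calculate a simulated-annealing omit map, and fix the ring's orientation from its outline and substituents, testing the flipped pose too. Then I will find the oxygen. Checking only whether it has vanished would miss a positive difference peak 1.2–1.4 Å from the adjacent carbon.

If migration looks plausible, I will give each isomer its own restraints, refine both identically, and compare residual peaks, oxygen-versus-ring B-factors and hydrogen bonds.

Should the quinolone win, we deposit it and name the compound we added. Its carbonyl and NH contacts cannot explain our lead's potency, so I won't design around them. Oxygen on nitrogen lets me proceed. Unclear density means keeping the N-oxide and flagging my proposals as uncertain.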